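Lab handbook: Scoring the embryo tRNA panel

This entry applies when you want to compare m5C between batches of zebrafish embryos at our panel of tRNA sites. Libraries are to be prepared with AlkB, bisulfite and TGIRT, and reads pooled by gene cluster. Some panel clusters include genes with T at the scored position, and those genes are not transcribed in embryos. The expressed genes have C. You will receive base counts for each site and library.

Score each panel site as C/(C+T), straight from the pooled counts. False calls from misread uridine are a concern when a cluster expresses both C and U versions of a position, as Met-CAT does at position 20. Our T-bearing genes contribute no RNA, so every transcript being scored has a cytosine at the site.

1. Keep each cluster's reads together. There are no U transcripts to separate out, and splitting would only reduce coverage.
2. Inspect conversion at nearby unmethylated cytosines, especially in stems. Paired bases can escape bisulfite and look methylated, so repeat any poorly converted preparation.
3. Check the trimming for sites near the 5′ end. Removing leading Ts discards evidence of conversion and raises apparent retention.
4. Divide the C count by the sum of C and T counts. Apply no dilution correction, because the share of transcripts encoding C is one, however many silent genes the cluster contains.
5. Enter that fraction as the site's m5C estimate and use it to compare the batches.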